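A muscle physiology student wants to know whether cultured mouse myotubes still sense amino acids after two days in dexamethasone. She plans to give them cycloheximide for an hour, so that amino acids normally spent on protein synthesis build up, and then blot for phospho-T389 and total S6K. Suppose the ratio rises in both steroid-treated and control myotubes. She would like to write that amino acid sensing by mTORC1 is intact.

**1. Would the rise justify her statement?**

No. Cycloheximide also stops the replacement of every short-lived protein. If an inhibitor of mTORC1 decays during that hour, S6K phosphorylation could rise even in myotubes that sense amino acids poorly. She would have shown a response to translation inhibition.

**2. Is any inhibitor known to disappear that quickly?**

Tagged NPRL2, part of the GATOR1 complex, can fall within about half an hour of cycloheximide treatment in human cells that strongly overexpress it. Whether that loss activates mTORC1 is unsettled. For native NPRL2 in mouse muscle it is only a risk, and finding it stable would still leave other candidates, such as REDD1.

**3. Which experiment should she try first?**

She should omit cycloheximide and supply the amino acids herself. A starting schedule is 50 minutes without amino acids, followed by 10 minutes with them restored. In each group, she divides phospho-T389 by total S6K and compares refed wells with wells kept starved. She should base her claim on that comparison and describe it as recovery from starvation.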